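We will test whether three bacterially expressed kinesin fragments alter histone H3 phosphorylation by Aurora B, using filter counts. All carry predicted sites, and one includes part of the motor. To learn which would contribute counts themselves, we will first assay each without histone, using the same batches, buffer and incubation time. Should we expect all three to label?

Not necessarily. One construct ends inside a fold, and such remnants can silence an otherwise competent sequence. In deletion mapping, similarly, removing part of a region can kill a protein that tolerates losing all of it, possibly because the stump misfolds. Your motor fragment could therefore stay blank even though a shorter piece would label well. Anyone mapping sites would need nested fragments before dismissing that region, however bright the others were.

That error, though, requires extending a result from the fragment to the kinesin itself. You ask only whether these very batches take up phosphate, and a hidden site contributes no more counts than an absent one. Run the three as proposed, and accept a blank as the answer for that preparation.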